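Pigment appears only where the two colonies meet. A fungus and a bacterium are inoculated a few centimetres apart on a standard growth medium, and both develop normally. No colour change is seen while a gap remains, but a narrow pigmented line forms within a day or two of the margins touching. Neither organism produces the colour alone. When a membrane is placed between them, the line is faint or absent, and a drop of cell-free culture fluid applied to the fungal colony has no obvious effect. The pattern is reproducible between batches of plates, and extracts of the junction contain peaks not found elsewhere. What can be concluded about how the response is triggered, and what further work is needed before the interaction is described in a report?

The response appears only at contact or very close proximity on this medium, but these observations do not prove that physical contact is the trigger. Even standard minimal medium supports dense mycelium that can mask a response to a diffusible signal, possibly because each cell receives too little. A signal that is unstable, poorly diffusible, bound by the membrane or made only during the encounter would give the same pattern. The faint line sometimes seen across the membrane suggests that something can pass, unless cells are breaching it. The inactive culture fluid is weak evidence, since a single drop may be too dilute.

The producer is also unknown. Either organism could make the pigment, or one could modify a compound from the other. The most useful further work, in order, is as follows.

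1. Keep the fungus sparse. Use agar with no added carbon or nitrogen, feed each organism from its own 15 mm plug of medium, and try several separations. Look for colour facing the bacterium before contact. This may not suit every fungus, so check on fungus-only plates that it spreads and stays uncoloured.
2. Repeat the separation with 0.2 µm polycarbonate and dialysis membranes, keeping the colonies directly opposed and the fungus sparse if possible. Include an unseparated pair grown on the same membrane, and culture from each side to check for crossing. Colour across an intact barrier shows that contact is unnecessary.
3. Apply concentrated extracts of the junction and of each monoculture to each organism, including sparse mycelium, with solvent and medium controls. Include uninoculated agar so that transferred pigment is not mistaken for induction. Activity unique to the junction suggests a signal made during the encounter.
4. Test live, killed and washed cells of each partner against the other. Activity from washed, killed cells favours a surface component, while a need for live cells suggests an active process.
5. Examine the junction by microscopy with viability staining, and check the local pH, since damage or an indicator effect can produce a coloured line.
6. Compare junctions, monocultures, self-pairings and blank agar by LC-MS with UV-visible detection, using at least three independent cultures. Establish which peak carries the colour, then confirm the producer by gene expression or, ideally, deletion.

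A descriptive report needs only identified strains, documented conditions, photographs and the replicated chemical comparison. It could state that "on this medium, pigment formed reproducibly where the colonies met and was reduced or absent when they were separated by a membrane". The term "contact-dependent" should await the mechanistic tests.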